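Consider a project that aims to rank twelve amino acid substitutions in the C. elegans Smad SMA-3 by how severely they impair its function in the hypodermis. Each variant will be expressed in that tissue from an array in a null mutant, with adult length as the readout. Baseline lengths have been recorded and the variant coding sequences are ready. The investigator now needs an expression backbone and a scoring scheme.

Build the series on the elt-3 promoter, and validate it with wild-type SMA-3 before cloning any variants. The familiar rol-6 and dpy-7 promoters may produce no growth with a functional Smad, even when they rescue a collagen mutant. In such a backbone, harmless and damaging substitutions would look identical.

Establish several lines per construct from fluorescent larvae. Measure synchronized animals at 96 and about 120 hours after egg laying at 20°C, relying on the later reading because rescued animals mature earlier. Score each line against its non-transgenic siblings as 100 × (transgenic mean / sibling mean − 1). Include a native-promoter control, and expect elt-3 to fall well short of it.

If the wild-type construct fails alone, compare pharyngeal expression from myo-2 and marg-1 with and without it. Additional growth suggests a hypodermal contribution that the single construct concealed. Rank variants only under conditions in which wild type clearly rescues.

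This promoter preference is provisional, as findings vary among laboratories and dpy-7 sometimes succeeds. A small side-by-side pilot will check it for your cassette.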